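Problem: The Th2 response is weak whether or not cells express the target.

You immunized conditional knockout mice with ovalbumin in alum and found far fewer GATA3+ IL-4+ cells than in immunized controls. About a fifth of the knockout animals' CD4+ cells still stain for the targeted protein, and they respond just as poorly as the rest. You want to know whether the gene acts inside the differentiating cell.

An intrinsic role remains possible. When most T cells cannot supply IL-4, those that escaped Cre may lack the signal to differentiate.

To decide, reconstitute irradiated hosts with equal parts congenically marked wild-type and mutant marrow, raising competent cells to about 60%. Immunize after at least eight weeks, then compare donors within each mouse, excluding host cells.

If only mutant cells fail, the defect is intrinsic. If both respond normally, it was probably environmental. If both fail, use less mutant marrow, because the comparison requires responding wild-type cells.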